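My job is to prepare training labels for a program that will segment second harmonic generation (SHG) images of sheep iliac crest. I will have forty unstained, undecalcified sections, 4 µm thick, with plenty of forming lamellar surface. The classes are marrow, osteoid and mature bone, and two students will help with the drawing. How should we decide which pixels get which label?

If we label by eye, the image will be supplying its own ground truth, through our assumption that more signal means more structure. That assumption is unsafe for any signal that also depends on molecular alignment and on what else fills the material. All three of us could agree and be wrong together.

We would naturally call the brightest matrix mature bone, since its fibrils are densely packed. Yet what little evidence exists for these sections says to expect the reverse. Deep osteoid, with far fewer fibrils, is brighter, possibly because mineral attenuates SHG in bone. We would teach the program to push bone outward by roughly 8 µm.

So the labels must come from mineral. I will collect SHG with both tissues in frame and the gain set on osteoid, then have calcium and phosphorus mapped on each of the same sections. We will register on osteocyte lacunae and ignore the outer edges. A bordering band with SHG and little mineral gets a provisional deep osteoid label, checked for birefringence between crossed polarizers. I will mask the roughly 10 µm mineralization gradient separately using the calcium profile, and we will label mature bone only behind it, however dim it looks.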